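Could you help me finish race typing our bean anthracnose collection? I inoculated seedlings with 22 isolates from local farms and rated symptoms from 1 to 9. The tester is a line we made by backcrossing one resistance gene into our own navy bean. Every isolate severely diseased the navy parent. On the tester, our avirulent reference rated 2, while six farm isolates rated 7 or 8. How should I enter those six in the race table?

Normally you would enter them as virulent, but your navy background might express the gene too weakly to stop some avirulent isolates. Such weakness varies by isolate, so your reference's low rating cannot exclude it.

Enter the six as undetermined. Reinoculate them onto a line known to express the same gene strongly, alongside its susceptible parent, several avirulent references and a virulent one. Provided the controls behave, clear resistance means avirulence, and disease approaching the parent's means virulence. This caution comes from limited canola blackleg evidence, so let the retest show whether it applies to your beans.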